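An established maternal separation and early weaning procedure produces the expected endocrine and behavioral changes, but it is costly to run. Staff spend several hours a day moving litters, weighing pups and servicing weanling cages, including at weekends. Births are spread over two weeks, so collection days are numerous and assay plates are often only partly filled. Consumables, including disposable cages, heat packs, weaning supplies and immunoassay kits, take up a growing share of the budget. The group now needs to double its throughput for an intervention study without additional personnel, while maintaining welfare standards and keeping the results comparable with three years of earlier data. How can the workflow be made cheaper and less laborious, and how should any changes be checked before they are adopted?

Start by synchronizing births and batching assays, which should save the most without altering what the pups experience. Keep separation duration and timing, temperature, weaning age, weaning diet and sampling time fixed, including at weekends, because these define the model. Log staff time for a week, then make changes in roughly this order.

1. Breed in waves. Give females soiled male bedding for three days, then pair for two or three nights, allowing extra pairs for missed pregnancies. Births will cluster, reducing collection days and weekends worked per litter. Avoid buying pregnant dams, since shipping adds prenatal stress.
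2. Use each litter fully. Randomize littermates across intervention arms where treatment starts after weaning. This can supply extra arms with few extra litters, although more pups cannot replace independent litters.
3. Freeze plasma aliquots at −80 °C and run full plates, balancing groups and including the same low and high pools on each. Keep the existing kit and negotiate a single-lot order.
4. Streamline the daily round with a dedicated cart, labeled containers for each litter and a balance that logs directly. Weigh at fixed milestones if the approved protocol allows, but retain daily observation and daily weights just after early weaning.
5. Replace consumables with washable cages and thermostatic heating, after comparing washing charges. Keep weanling food fresh, since savings there risk losses, and retain the same product, formulation, amount, feeding window and access to chow. In mice, replacing low-protein recovery gel with cheaper moistened chow can erase the corticosterone rise at three weeks, which may partly reflect undernutrition. The reverse swap saves labor but can stunt growth.

Scheduling and data capture need only routine checks, and storage can be checked with split samples. Changes to diet, heating, caging or handling need veterinary review and a bridging cohort. Map temperatures at pup level first, then run old and new workflows concurrently, each with control and separated litters. Four to six litters per group will reveal only large problems, so use your historical variance to size any equivalence claim.

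Set limits beforehand for survival, growth, corticosterone and the main behavioral effect, and reverse any change that breaches them. Keep concurrent controls in every subsequent wave so that drift remains visible.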